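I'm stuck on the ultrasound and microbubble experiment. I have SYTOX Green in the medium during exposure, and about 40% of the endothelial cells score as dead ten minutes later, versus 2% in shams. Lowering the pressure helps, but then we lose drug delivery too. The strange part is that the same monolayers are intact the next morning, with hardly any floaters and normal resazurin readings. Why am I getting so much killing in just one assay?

Most of those cells are probably alive. Ultrasound and microbubbles open transient membrane pores, which admit SYTOX Green just as they admit your drug. The pores reseal within seconds to a few minutes, but the dye stays bound to DNA, so successfully permeabilised cells score as dead. That explains why staining tracks delivery and why the monolayers look healthy the next day.

To measure death, add the dye after resealing. Keep your effective pressure and separate the two outcomes in one experiment:

- Expose the cells with a delivery marker present, such as 4 to 10 kDa FITC-dextran at about 1 mg/mL, and leave out the SYTOX.
- Allow 30 minutes of recovery at 37 °C in medium containing calcium, which membrane repair requires.
- Wash gently, then add propidium iodide at about 1 µg/mL with Hoechst for 10 to 15 minutes and image without fixing.
- Include a sham with dextran to account for endocytosis, and a detergent-killed well to set the death threshold.

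Green cells that exclude propidium iodide have been loaded and have resealed, while propidium iodide marks those that are probably dead. For the quickest check with what you already have, compare SYTOX present during exposure with SYTOX added 30 minutes afterwards in parallel wells. A fall from 40% towards sham levels confirms transient uptake.

If late staining remains high, try 60 minutes of recovery, then consider a patch of real killing at the beam focus. Whole-well resazurin can miss a small damaged area, and endothelial cells can close the gap overnight. Image the same marked fields before exposure, shortly afterwards and the next morning, counting nuclei so that detached cells are not overlooked. If there is real loss, reduce the bubble concentration or pulse length before giving up pressure.

Keep your existing SYTOX data, since they give you a useful estimate of permeabilisation at each pressure.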